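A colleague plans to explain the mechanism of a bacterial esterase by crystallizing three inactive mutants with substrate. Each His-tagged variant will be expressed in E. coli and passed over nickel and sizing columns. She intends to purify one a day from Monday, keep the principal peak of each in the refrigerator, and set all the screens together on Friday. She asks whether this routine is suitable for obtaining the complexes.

I would change both the pooling and the timetable. They assume that the commonest species is the one that crystallizes and that a few cold days do no harm. Both assumptions reportedly fail for one His-tagged bacterial protein: only the dimer, a minor component at first, yields crystals, and refrigerated material loses that capacity even as its dimer peak rises. Whether the esterase does this is unknown, but her routine could make a usable mutant look hopeless.

She should keep any dimer apart from the monomer, concentrate both, add substrate and screen them as each mutant comes off the column. Spare protein can be snap-frozen, with a thawed aliquot shown to crystallize before she depends on it.

If a dimer hit repeats and material runs short, she can leave a little of that batch's monomer at 4 °C for three days, rerun the column and set the resulting dimer at once. It must equal fresh-dimer replicates, at identical concentration and condition, before she ages more. I recommend replacing Friday's session with three same-day sessions.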